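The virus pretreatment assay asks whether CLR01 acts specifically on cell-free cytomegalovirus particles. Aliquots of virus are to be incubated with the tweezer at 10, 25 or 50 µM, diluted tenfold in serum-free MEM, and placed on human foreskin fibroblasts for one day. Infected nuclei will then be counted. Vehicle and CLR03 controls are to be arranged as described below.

Most people would match CLR03 to every CLR01 concentration, and here that is correct. CLR03 lowers viability when these fibroblasts spend a day above about 17 µM, but after dilution they meet 5 µM at most.

1. Pretreat with both compounds at all three concentrations, so that each dose has a partner.
2. Dilute all samples identically, including vehicle, to keep exposures comparable.
3. Include the usual viability wells at the final concentrations, because infection counts do not measure cell health.
4. Judge specificity from every pair, including 50 µM, since all reach the cells at tolerated levels.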